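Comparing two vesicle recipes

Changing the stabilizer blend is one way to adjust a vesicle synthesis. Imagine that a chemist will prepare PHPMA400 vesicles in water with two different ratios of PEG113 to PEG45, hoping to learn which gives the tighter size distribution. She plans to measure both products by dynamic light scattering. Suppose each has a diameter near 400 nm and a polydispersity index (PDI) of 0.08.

Equal PDIs do not make these products equally uniform. In such dispersions, a mixture of spheres and vesicles can match the low PDI of uniform vesicles. Judging by the appearance of micrographs, vesicle batches below 0.1 can also cover a broad size range. One possible explanation is that light scattering favors large particles and does not identify shape.

The comparison therefore begins with transmission electron microscopy across several fields, which reveals any mixture. Vesicle-only products then go to small-angle X-ray scattering, initially at 1.0% w/w, where narrow distributions show multiple fringes. A suitable vesicle fit uses Gaussian distributions of radius and membrane thickness, a structure factor of 1 and fixed stabilizer radii of gyration, omitting smeared points near the beamstop. The width follows from the mean mid-membrane radius R and its standard deviation σ:

Spread (%) = 100 × σ / R

A value near 15% is relatively narrow, and one near 30% is broad. The chemist should adopt the ratio that yields only vesicles and has the lower fitted spread.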